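Whatever travels with an analyte can silence the test for it. I have been reading about seawater detergents, which are collected on two cartridges and measured with dyes. Pooling the extracts promises more signal, but the negatively charged detergents then hide the positively charged ones, probably by pairing with them.

Oxidised glutathione in blood gives similar trouble. After a dichloromethane wash, samples read low against unwashed standards, probably because dissolved solvent slows the measuring enzyme. Octanol, which hardly enters water, avoids this. In both cases, a sensible handling step delivers something unwanted.

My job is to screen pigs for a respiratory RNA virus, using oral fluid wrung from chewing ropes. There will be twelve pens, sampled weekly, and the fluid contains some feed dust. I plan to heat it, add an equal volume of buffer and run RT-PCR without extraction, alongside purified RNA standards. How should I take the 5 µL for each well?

Nothing purifies this material before it meets the enzymes, so my pipetting decides what accompanies the target. Any inhibitor will handicap the samples and spare the standards. Stirring up the solids could be my version of pooling the extracts, and lightly infected pens would look clear. I have no solvent to swap, but I can leave solids behind.

In heated human saliva, resuspending particles can delay or abolish viral detection, probably through inhibition. Laboratories disagree about that, and for pigs it is only a suspicion. I will finish mixing when the buffer goes in, stand the tubes for at least five minutes, and draw only upper liquid. First I will spike individual negative fluids with inactivated virus and compare stirred with settled portions, which should show whether settling helps. Even settled saliva can lose viral signal while its host control, RNase P, amplifies, so doubtful negatives will go for extraction.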